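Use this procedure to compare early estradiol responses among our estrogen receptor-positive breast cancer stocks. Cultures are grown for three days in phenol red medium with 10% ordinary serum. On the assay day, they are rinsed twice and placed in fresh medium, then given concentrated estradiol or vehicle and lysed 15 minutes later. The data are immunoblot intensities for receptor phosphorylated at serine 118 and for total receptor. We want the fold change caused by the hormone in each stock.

These data arise when estradiol binds its receptor and promotes phosphorylation within minutes, and lysis captures that state. In growth assays lasting several days, factors secreted into unchanged medium can blunt the estradiol response, so those assays need sparse seeding and complete daily medium replacement. Here the old medium is rinsed away and exposure lasts 15 minutes. There is no prolonged buildup during treatment, and the ordinary single addition is appropriate.

1. Dose each rinsed culture once to 1 nM estradiol, and give controls the same amount of solvent, so that only the hormone differs.
2. Stagger the additions so that every culture receives exactly 15 minutes, because phosphorylation changes quickly.
3. Lyse on ice with phosphatase and protease inhibitors to preserve the signal.
4. Measure background-subtracted bands within the linear range, and divide phosphorylated by total receptor to correct for receptor abundance.
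5. Divide each treated value by its matched vehicle value, and summarize across independent cultures to capture biological variation.

Report the result as an early signaling response, since growth was not measured.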